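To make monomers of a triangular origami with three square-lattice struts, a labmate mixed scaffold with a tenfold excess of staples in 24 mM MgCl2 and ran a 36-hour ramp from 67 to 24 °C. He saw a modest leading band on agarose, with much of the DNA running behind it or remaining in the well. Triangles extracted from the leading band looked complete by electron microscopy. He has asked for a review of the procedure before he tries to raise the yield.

Most people would first double the ramp, reading the slow material as misfolded DNA that needs more time. Yet struts like these can fold in a few hours, high in the temperature range. The slow material may well be completed triangles that associated during the long warm descent, and extending it would encourage that.

He should instead find out which degrees do the work. In a temperature-controlled fluorometer reading scattered light at 350 nm, with excitation at the same wavelength, he should denature the mixture at 67 °C and lower it by 1 °C per 30 minutes. Pronounced intensity gains mark the folding window. A hurried scan would place it too low.

The revised program starts with 15 minutes at 67 °C and visits only that window, spending 10–30 minutes where the trace soon flattens and roughly an hour where it keeps rising. It then goes rapidly to 4 °C.

Short programs have been checked on only a few designs, and scattering cannot tell triangles from clumps. He should compare the leading band, slower bands and wells for both programs, then image the new monomers.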